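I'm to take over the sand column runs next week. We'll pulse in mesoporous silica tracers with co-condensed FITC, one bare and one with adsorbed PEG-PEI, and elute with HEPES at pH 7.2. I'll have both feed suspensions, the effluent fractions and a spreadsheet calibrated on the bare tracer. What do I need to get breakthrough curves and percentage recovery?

I need a separate calibration for each tracer. Coating cuts brightness roughly 5- to 20-fold in this buffer, so the spreadsheet would make even complete breakthrough look like heavy retention.

I'll measure both feeds' brightness and dilute each into tracer-free effluent for standards. Fractions, standards and blanks will get one part 10 M NaOH per nine parts liquid, then rock overnight. Dissolving the silica isn't proven to erase the brightness gap. I'll therefore read everything together, exciting at 490 nm and collecting at 520 nm, and calculate (signal − blank)/slope from each tracer's own curve.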